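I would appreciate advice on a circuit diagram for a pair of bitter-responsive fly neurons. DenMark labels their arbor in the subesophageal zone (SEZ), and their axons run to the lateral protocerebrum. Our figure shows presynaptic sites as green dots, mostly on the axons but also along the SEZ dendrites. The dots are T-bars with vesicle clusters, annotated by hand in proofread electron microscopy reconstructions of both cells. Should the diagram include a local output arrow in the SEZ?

Draw the local output arrow. Apparent output in the SEZ needs extra caution when it comes from the UAS-DenMark, UAS-Syt-eGFP reporter, which can give aberrant green staining there and calls for a control without Gal4. Your dots represent synaptic structures identified within traced cells by electron microscopy, so stray reporter expression cannot have produced them, and that cross would add nothing. Proceed as usual by counting the T-bars on each arbor and tracing their postsynaptic partners. Describe the SEZ arbor as a dendrite with local output sites, and show the protocerebrum as the main output region.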